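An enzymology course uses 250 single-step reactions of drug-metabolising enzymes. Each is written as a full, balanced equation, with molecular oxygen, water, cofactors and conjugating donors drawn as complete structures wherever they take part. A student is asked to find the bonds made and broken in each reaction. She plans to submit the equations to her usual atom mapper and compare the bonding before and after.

Metabolism records commonly omit co-reactants, leaving added atoms without a source. RXNMapper may then place existing atoms in new groups, which is probably why maximum common substructure alignment labels those records more accurately. These equations, however, supply every donor, so that cause is absent and gives no reason to change tools. The student should map the full equations as planned, list the bonds that appear, disappear or change order, and make her normal spot checks against the known enzyme chemistry.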